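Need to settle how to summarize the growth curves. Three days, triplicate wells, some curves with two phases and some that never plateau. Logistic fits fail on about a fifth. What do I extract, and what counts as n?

Drop the logistic fits and use the area under the blank-subtracted curve, calculated by the trapezoid rule over one fixed time window. It handles both awkward shapes. Add time to a fixed OD if delay matters, recording wells that never reach it as censored.

Your n is three, provided each day started from independent cultures. The wells are technical replicates, so calculate each area and average within each day.

Analyze log areas with day as a block, using a paired t test for two conditions or ANOVA for more, and report ratios with confidence intervals. Plot the three daily values beside the curves, because different shapes can give the same area.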